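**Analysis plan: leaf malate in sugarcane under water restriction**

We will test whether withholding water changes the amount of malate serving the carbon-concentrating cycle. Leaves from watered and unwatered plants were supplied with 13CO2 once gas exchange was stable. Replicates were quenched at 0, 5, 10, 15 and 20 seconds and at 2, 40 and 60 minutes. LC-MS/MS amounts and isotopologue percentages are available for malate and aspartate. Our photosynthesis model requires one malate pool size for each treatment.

**Primary estimate.** Within each treatment, we will regress the percentage of unlabelled malate (m0) on aspartate m0, using individual samples from 0–20 s. The active percentage will be 100 minus the intercept, reported with its confidence interval. Applying that percentage to total malate will give the model input. Aspartate serves as the reference because it is made from the same oxaloacetate and is nearly all photosynthetic.

**Upper bound.** We will treat 100 minus malate m0 at 40–60 min as a ceiling. By then, malate outside the cycle may also have labelled, so a drought effect on that malate could be mistaken for a change in the cycle.

**Assumptions.** We will confirm that aspartate m0 falls towards zero in one phase, and use residuals to check the initial linear window in both treatments. Inactive aspartate would bias the estimate upwards, while slower malate turnover would bias it downwards.

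**Comparison.** Experience elsewhere is mixed, and the two estimates may sometimes differ little. We will therefore report their gap for each treatment without assuming a conversion factor.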